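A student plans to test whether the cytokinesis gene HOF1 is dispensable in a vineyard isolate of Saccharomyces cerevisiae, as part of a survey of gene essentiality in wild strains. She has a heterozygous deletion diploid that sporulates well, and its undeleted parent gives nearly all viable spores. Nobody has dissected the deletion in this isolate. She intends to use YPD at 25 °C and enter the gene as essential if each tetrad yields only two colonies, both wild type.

Question 1. What does a spore that fails to form a colony tell her?

It tells her only that the spore could not form a colony under the conditions supplied. Rich medium is not always the gentlest condition. In the W303 laboratory background, hof1Δ spores can all die on YPD at 25 °C, although most grow on synthetic glucose medium at that temperature. The reason is unknown. Her isolate may or may not behave this way, so YPD alone carries a risk of entering a viable deletion as lethal.

Question 2. How should she set up and score the first dissection?

She should take one sporulated culture, so that differences between batches cannot be mistaken for an effect of the medium. From it she dissects about ten tetrads onto YPD and about ten onto synthetic medium containing 2% glucose and any supplements the strain needs. Both sets stay at 25 °C for up to a week, giving slow colonies time to appear.

She then genotypes the survivors, including the smallest. Ten tetrads contain twenty mutant and twenty wild-type spores. For each medium, she counts the colonies of each genotype and compares the sizes of the mutants with those of their wild-type sisters. The sisters show how well spores germinate and grow on that plate when HOF1 is present.

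Question 3. What should she do with each possible outcome?

Confirmed haploid deletion colonies on either medium mean that the gene is dispensable under those conditions. If synthetic medium gives better recovery, she should use it both to recover and to maintain the mutant. If YPD is as good or better, she should stay with YPD. If neither yields mutants, she should hold back the entry and try a lower temperature first, followed by a covering plasmid or a conditional allele.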